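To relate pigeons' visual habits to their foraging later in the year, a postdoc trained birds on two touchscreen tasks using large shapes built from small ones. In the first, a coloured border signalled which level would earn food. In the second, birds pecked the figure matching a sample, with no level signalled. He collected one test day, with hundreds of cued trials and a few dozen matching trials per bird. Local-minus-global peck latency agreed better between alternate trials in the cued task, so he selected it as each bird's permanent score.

Most people would likewise take the higher split-half and allow for some equal fading of both scores over time. But fading can differ enough to reverse the order. In humans, bias at a cued level retests around 0.3-0.4 however consistent it looks within a day, while uncued matching latency may reach about 0.7. The latter figure is tentative, and neither can be assumed for pigeons, so he needs to measure persistence directly.

He should rerun both tasks a week later. For each task and day, he should convert the split-half h into reliability, 2h/(1+h). Dividing the between-day correlation by the square root of the product of those reliabilities estimates how stable the error-free bias is. Resampling birds with replacement supplies intervals.

Matching should stay in meanwhile, since a split-half from a few dozen trials is too shaky to be an upper limit, even corrected. If its retest equals or beats that low value, he should lengthen it. If the cued score agrees only within days, it probably reflects temporary state, and extra pecks will not rescue it.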